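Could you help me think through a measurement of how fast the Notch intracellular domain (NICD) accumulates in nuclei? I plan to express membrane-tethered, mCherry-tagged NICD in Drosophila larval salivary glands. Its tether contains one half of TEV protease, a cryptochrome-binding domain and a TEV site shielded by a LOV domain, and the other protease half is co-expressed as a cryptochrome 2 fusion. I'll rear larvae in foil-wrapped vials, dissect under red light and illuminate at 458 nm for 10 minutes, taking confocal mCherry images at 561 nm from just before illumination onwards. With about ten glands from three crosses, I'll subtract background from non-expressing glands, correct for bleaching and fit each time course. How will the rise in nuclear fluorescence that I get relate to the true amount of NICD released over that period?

Nuclear signal reflects NICD that has been cut, has entered the nucleus and carries mature mCherry, so the relevant rates need comparing with the ten-minute window.

Dark cleavage is plausible because the construct is expressed for days. However, it requires both protease reassembly and access to a caged site, and any existing nuclear NICD appears in the first image. Even a leak that built up a signal equal to the induced rise over five hours would contribute only about 3% of that rise in ten minutes. Leak would matter mainly if it exhausted the tethered pool, which would show as bright nuclei and faint membranes beforehand. Red light and 561 nm imaging should not appreciably activate either photosensor.

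Maturation of mCherry takes roughly tens of minutes, which would distort a measurement of new synthesis. Here the released protein has accumulated over hours, so most is already fluorescent, and the dark fraction is a nearly constant scale factor. NICD degradation, roughly on a scale of an hour or more, should likewise remove little.

Transport introduces some delay. Diffusion across 30 μm at a few square micrometres per second takes roughly a minute, and import probably adds minutes, so some released NICD will still be cytoplasmic at the end.

The baseline-subtracted rise should therefore be approximately proportional to the NICD that has reached the nucleus, following cumulative release with a lag and falling somewhat short of it. The fit gives a valid relative nuclear accumulation rate, combining cleavage and import. Absolute amounts would require fluorescence calibration and nuclear volumes.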